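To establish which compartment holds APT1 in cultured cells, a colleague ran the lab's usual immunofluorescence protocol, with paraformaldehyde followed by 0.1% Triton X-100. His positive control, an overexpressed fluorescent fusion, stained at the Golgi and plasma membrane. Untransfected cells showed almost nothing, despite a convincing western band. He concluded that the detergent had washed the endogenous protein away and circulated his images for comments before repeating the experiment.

The usual next move would be a gentler detergent such as saponin. However, a good band with no staining suggests a masked epitope, which gentle treatment is unlikely to open. His control does not establish sensitivity at endogenous levels, and its location appears to be driven by the fluorescent protein. Untagged, myc-tagged and endogenous APT1 are mainly mitochondrial.

He should use denaturing antigen retrieval in place of permeabilization. The third and fourth steps are the essential change.

1. Fix cells on glass with 3% paraformaldehyde at 37°C for 20 minutes.
2. Give three PBS washes, 10 minutes in 50 mM ammonium chloride, and three further washes.
3. Cover with 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes. Room temperature is a reasonable choice.
4. Move the plate to 95°C for 5 minutes, with the coverslips under liquid throughout.
5. Allow it to cool, then clear the SDS with three or more room-temperature PBS washes.
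6. Leave overnight in PBS containing 0.5% BSA, ideally at 4°C.
7. Stain with primary and then secondary antibody, each for 30 minutes at room temperature and each followed by three washes.

Validation is narrow and other groups' findings are mixed, so he must test this in his own cells. He should process normal and APT1-depleted cells with both retrieval and 5 minutes of Triton, adopting the treatment whose signal depends on APT1. He should also confirm that cells remain attached, organelles keep their shape, and TOM20 and GM130 co-stains survive, using compatible antibody hosts.

For independent support, APT1 should enrich with TOM20 in gradient-purified mitochondria depleted of tubulin and GM130. Loading equal protein will show enrichment but not the mitochondrial share of the total. Finally, retrieval may extract soluble protein, so a dim cytosol would not rule out a cytosolic pool.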